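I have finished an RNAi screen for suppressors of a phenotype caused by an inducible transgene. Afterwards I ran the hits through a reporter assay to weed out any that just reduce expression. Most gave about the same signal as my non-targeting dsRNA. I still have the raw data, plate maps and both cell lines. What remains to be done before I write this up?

Find out where your non-targeting dsRNA sits relative to untreated cells. Such reagents can lower expression through an unintended match, and hits with the same signal would then be lowering it just as much. Reports of this are scant, so measure before discarding anything.

Start with your plate maps and look for induced wells that received no dsRNA. Then run a small comparison of untreated cells, your control and an unrelated control, using equal induction. Search both strands of each dsRNA for 19-nucleotide host matches, and pick a new one with none. Repeat independently to put confidence intervals on the per-cell signal ratios.

Should everything agree well inside your tolerance, write up your calls. Should both controls drop equally, suspect dsRNA treatment itself and stay with dose-matched controls. Should yours alone drop, calculate provisional expression as (hit/control) × (control/untreated), and retest the remaining hits in both lines against the validated replacement.

Finally, confirm them with non-overlapping dsRNAs. Any draft circulated before the comparison should say only that hits resembled one untested control.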